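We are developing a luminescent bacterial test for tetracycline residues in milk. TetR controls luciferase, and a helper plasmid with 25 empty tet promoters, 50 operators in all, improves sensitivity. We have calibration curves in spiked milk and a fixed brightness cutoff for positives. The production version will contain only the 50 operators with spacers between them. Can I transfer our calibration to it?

Recalibrate, or clean milk may read positive. Operators removed from their promoters soak up TetR more effectively, even though your old promoters drove no gene. Expect brighter blanks, a smaller signal-to-blank ratio and a response at lower tetracycline concentrations.

Run both versions and the empty vector in spiked milk, including blanks and standards below your current range, then reset the cutoff. To retain the old performance, try 10, 20 and 35 bare operators and select the closest match. The size of the shift is not established for your strain, so it needs measuring.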